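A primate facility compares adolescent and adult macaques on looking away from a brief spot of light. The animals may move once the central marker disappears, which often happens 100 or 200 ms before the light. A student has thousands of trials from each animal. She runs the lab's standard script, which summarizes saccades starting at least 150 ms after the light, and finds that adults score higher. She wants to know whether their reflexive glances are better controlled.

**1. Why does the higher score leave her question open?**

An average reflects how strongly the light captures gaze, how often the rule lapses, and when the animal responds. Her script also discards the best evidence, since capture in such tasks peaks around 100 ms after the cue. The adults might simply lapse less.

**2. How should she reanalyze the trials?**

She should restore the fast saccades that her early go signal made possible, then subtract cue onset from saccade onset. Pooling gaps, she should plot each animal's proportion correct against that time in sliding 20–40 ms bins and fit a curve that can dip. Her main comparison is when this tachometric curve rises through 75%. The mean shortfall below chance in a fixed early window measures capture. Only errors on each group's plateau estimate lapses.

**3. What must she verify before trusting the answer?**

Not every lab finds the same pattern, so she should look for an initial chance level and a well-populated trough. She should also bootstrap trials, see whether animals agree, and confirm that both groups were trained to stable performance.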